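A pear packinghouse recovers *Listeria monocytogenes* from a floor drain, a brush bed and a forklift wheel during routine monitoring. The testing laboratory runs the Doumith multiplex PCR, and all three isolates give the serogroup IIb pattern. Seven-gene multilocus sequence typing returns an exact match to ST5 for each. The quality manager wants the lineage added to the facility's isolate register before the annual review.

Record all three isolates as lineage I. Reading serogroup IIb this way becomes doubtful when the sequence type is novel, because some lineage III strains also carry the IIb marker, ORF2819, and lineage III can be common in fruit packinghouses. An unfamiliar profile outside any established clonal complex would therefore need placement in a sequence phylogeny. These isolates, however, match ST5, a well-established lineage I type. Their sequences already settle the question and agree with the PCR, so the register can be completed without a new tree.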